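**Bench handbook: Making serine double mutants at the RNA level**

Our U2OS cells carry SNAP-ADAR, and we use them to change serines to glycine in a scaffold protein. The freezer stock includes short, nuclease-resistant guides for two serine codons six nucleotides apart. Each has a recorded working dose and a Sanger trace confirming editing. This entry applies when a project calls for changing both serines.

1. Keep both stock guides despite their overlap. They apparently let go after editing, so a dual-site replacement is probably unnecessary.
2. Deliver them in one transfection at their recorded doses, because separate rounds add handling to avoid a blockage that may never occur.
3. Run each with a distant, enzyme-recruiting partner at equal total dose, because the supporting evidence is slim.
4. Add complementary DNA before reverse transcription to trap residual guides, then measure G/(A+G) at each site.
5. Consider staggering or redesign only if the overlapping pair alone loses yield, since that indicates interference.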